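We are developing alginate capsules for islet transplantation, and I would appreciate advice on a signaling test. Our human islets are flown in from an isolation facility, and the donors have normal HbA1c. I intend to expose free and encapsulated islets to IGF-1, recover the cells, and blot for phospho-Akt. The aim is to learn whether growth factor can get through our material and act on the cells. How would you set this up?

First make sure the free islets can respond. Despite normal HbA1c, flown-in human islets often barely react to IGF-1, partly because ongoing mTOR/S6K1 feedback disables IRS signaling. A flat blot could then say nothing about your capsule.

Culture them overnight in CMRL-1066 with 10% serum and about 5 mM glucose. In that medium, expose 150 free islets per tube to vehicle, IGF-1 (100 ng/mL), MSDC-0160, or both for 90 minutes at 37°C. MSDC-0160 turns mTOR down and can reconnect the receptor to Akt. Test 10, 20 and 50 µM, keeping the least that clearly improves the IGF-1 response at Thr308 and Ser473. Harvest cold with phosphatase and protease inhibitors, normalize to total Akt and donor-matched vehicle, and look for reduced phospho-S6.

This remedy is not well established and results conflict across labs, so confirm it in your tissue, and skip it if IGF-1 alone proves dependable.

Then repeat all four treatments in capsules. Compare the increase from sensitizer alone to cotreatment between formats, checking phospho-S6 again to see that the drug got inside.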